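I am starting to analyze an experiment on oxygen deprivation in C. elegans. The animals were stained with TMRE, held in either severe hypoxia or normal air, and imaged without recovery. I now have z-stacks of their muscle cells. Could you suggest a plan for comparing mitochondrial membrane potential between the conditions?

Plan on two readouts. After hypoxia, even wild-type mitochondria contain protein aggregates that take up TMRE, so overall brightness can overstate potential.

1. Subtract background and mask both faint and bright mitochondria in focused slices.
2. Identify small, locally bright puncta by the same criteria throughout.
3. Expand them by one resolution width and exclude them.
4. Estimate potential from each animal's residual median, scaled to same-day normoxia.
5. Record puncta per field as the second readout.

How much this changes the answer is not established, so also run the analysis with the puncta left in.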